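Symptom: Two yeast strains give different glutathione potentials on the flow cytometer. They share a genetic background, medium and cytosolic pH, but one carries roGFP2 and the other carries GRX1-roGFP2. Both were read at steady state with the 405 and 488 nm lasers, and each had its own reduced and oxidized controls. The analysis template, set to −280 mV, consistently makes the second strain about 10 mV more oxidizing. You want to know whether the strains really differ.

Give each construct its own midpoint before interpreting the gap. Glutaredoxin is a catalyst, but fusing it to the N-terminus changes the sensor and can lower its midpoint by roughly 10 mV, leaving it more oxidized at the same potential. Recalculate E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16(pH − 7) at 25 °C, where OxD is the oxidized fraction. Use −278 mV for free roGFP2 and −290 mV for the fusion. The gap should largely disappear. The fusion value has limited support, so confirm it by titrating both purified proteins together.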